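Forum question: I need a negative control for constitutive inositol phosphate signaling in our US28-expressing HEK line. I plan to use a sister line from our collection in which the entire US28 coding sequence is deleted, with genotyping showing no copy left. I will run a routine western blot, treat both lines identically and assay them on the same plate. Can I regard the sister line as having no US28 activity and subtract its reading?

Best answer: Yes, that is the right baseline.

Trouble arises when the gene is still present and its expression has merely been turned down. US28 inositol phosphate signaling falls far less than its protein does, so repressed cells cannot be assumed silent. In infected glioblastoma cells, most of the signal persists even when a replication inhibitor makes the protein undetectable by blot.

Your control has no US28 coding sequence. Its lack of US28 activity follows from that deletion and does not depend on how sensitive your antibody is. There is no residual expression to calibrate, and you don't need a titration or an additional control line.

Express each well's inositol phosphate counts as a fraction of total incorporated label, check that the expressing line reads above the deleted one, and take the difference. The deleted line will still give some counts, because cells turn over phosphoinositides without US28. That is the background you want to remove. Go ahead with the plate as planned and subtract the sister line's reading.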